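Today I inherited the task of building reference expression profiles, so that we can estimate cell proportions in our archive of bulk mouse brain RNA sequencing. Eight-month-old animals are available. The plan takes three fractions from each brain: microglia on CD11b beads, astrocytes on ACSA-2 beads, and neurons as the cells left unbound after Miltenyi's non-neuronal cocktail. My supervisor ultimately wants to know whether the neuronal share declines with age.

Two of these references are captured by a marker, while the third is simply leftovers. Those can be at least 90% neurons, or they can include plenty of endothelium and oligodendrocytes. In that case, my model could read vascular or myelin changes as neuronal loss.

Because outcomes are inconsistent across labs, I need a trial preparation of my own. I will compare Cldn5, Pecam1 and Olig2 with Map2 by RT-qPCR. Strong Olig2 would prompt me to try anti-O4 beads before the cocktail. Strong endothelial markers would call for about 10 µL of CD31 MicroBeads during the anti-biotin incubation, with both removed on one column. That dose is only a starting point, so I will keep half the suspension without CD31 beads and see whether they raise Ct(Cldn5) − Ct(Map2).

The neurons may also be far scarcer than the glia, perhaps only a few tens of thousands. I will quantify their RNA, and if it falls short of about 100 ng, I will build all three references with one low-input method.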